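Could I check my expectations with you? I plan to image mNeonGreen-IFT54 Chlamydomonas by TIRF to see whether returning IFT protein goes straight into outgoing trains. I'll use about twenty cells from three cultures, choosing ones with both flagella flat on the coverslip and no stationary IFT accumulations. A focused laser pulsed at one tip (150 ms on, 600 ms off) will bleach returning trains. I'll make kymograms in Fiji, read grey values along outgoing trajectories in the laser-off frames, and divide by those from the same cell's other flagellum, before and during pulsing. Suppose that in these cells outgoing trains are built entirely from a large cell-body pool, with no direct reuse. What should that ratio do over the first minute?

Under the stated assumption, fluorescent IFT54 leaves the cell-body pool, joins a train at the base and travels outward at full brightness. It is bleached at the tip, returns dark and disperses into the cell body. One minute of this should darken little of a large pool, and because both flagella draw on that pool, any depletion cancels in the ratio. General imaging fade largely cancels too. Outgoing trains are bleached directly near the laser spot, so that region should be excluded.

The last step, from train to grey value, adds light from anything sharing the same pixels. Selecting cells without stationary accumulations removes most protein left along the way, but returning trains still cross outgoing tracks, and their light disappears on one side only. Roughly, equal protein flux at 3 µm/s inward and 2 µm/s outward makes the average returning signal two-thirds of the outgoing one. Outgoing trains concentrate their light into perhaps a fifth of the flagellar length, so returning material supplies only about a tenth of the reading along their tracks. To mimic substantial reuse, such as a halving, it would have to be as bright there as the outgoing trains themselves.

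The ratio, with camera background subtracted and normalized to its pre-pulse value, should therefore stay near one throughout the minute. It may settle at roughly 0.9 within the few seconds needed for bright returning trains to clear, and reading between crossings will reduce that offset. Substantial direct reuse would instead give a larger, delayed fall, beginning after dark protein had reached the base and been reloaded.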